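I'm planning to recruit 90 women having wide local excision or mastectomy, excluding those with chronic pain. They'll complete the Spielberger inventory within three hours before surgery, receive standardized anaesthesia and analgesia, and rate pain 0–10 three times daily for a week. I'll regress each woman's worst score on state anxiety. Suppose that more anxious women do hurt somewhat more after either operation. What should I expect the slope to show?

I'd expect a modest positive slope, with higher anxiety going with a higher worst score. What gives me pause is pooling the two operations. Women facing mastectomy may be more anxious and also hurt more because of the surgery, so anxiety could take some credit for that.

How much, though? Say, roughly, that the groups are equal in size, mastectomy adds five anxiety points and one pain point, and anxiety has a standard deviation of eleven. That adds about 0.1 pain points per ten anxiety points, against perhaps 0.5 for a modest real effect. It would steepen the slope a little. To erase it, the women having the more painful operation would need to be markedly calmer, which seems unlikely. Putting operation in the model takes care of it anyway.

So I still expect an upward slope with plenty of scatter. Ninety women gives you about 80% power for a correlation of 0.3, though a weaker relationship could leave the interval crossing zero. Your estimate should most likely point the right way.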